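Two checks with the same blind spot are worth little more than one. I've been reading about optical measurements of oxygen in exercising muscle. Two detector spacings give similar answers, yet both sample the overlying fat, whose oxygenation changes less. Both probably understate the muscle's fall in oxygen.

Farm surveys have a similar trouble. Mill invoices and interviews can identify exactly the same herds as receiving medicated feed. But premixes sold by veterinarians bypass the mills, and farmers leave them out too. Each pair agrees on an underestimate.

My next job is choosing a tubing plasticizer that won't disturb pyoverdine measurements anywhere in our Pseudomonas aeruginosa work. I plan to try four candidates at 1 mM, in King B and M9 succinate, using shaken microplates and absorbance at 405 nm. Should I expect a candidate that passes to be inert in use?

Both tests inherit whatever the container does to the cells. The media correspond to the paired spacings or records, and the well to the fat or the unrecorded sales. If it already limits production, possibly through aeration, I could approve tubing that suppresses our signal.

I can't expect inertness yet. Plate negatives in two media can conceal pyoverdine losses of a quarter or much more in flasks, although how widely this happens is unknown. I'll retest each passing candidate in 50 mL flasks holding 5 mL, at 180 rpm, beside matched plates. Each format gets solvent controls and three biological replicates. Approval will require both intervals for density-corrected signal to exclude a meaningful change.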